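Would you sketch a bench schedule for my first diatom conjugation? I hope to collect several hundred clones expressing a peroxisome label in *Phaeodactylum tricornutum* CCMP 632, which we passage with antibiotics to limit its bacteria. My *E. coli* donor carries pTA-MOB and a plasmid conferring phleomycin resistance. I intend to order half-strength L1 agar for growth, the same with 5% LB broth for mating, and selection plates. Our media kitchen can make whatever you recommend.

Change the order so that both growth and mating plates contain half-strength L1, 1% agar and 5% LB. When CCMP 632 is maintained as yours is, four days on that mixture gives you more than twice the diatoms, each more than twice as likely to produce a colony. Your plain growth plates would sacrifice over half the clones.

1. On day 0, spread the diatoms on the supplemented agar. Keep them at 18°C with 14 hours of light per day.
2. On day 4, collect them at 5 × 10⁸ cells/mL. Pellet 50 mL of donor at an OD600 of 0.8–1.0 and take it up in 600 µL SOC medium.
3. Combine 200 µL of each suspension, spread on a fresh supplemented plate, and hold in the dark at 30°C for 90 minutes.
4. Return the plate to growth conditions for two days, since selecting immediately leaves almost no colonies.
5. On day 6, wash the cells off in L1 and plate a portion on half-strength L1 agar with 20 µg/mL phleomycin and no LB.

Pick your clones between days 13 and 16.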